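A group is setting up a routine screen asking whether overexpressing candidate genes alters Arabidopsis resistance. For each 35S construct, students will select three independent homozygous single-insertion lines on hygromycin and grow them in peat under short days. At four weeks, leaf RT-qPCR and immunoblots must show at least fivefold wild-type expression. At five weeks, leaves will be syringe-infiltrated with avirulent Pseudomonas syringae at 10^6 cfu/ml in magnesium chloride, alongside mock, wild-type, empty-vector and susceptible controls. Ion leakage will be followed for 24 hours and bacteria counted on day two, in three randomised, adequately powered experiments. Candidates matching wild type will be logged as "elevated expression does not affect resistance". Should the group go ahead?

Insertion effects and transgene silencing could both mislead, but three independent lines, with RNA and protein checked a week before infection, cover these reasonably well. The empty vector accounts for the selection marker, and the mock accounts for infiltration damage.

But does a negative entry follow from what is measured? It claims that expression was elevated while resistance was being decided, yet the only check uses healthy leaves. Avirulent bacteria induce many defence genes within hours, and resistance candidates may well be among them. If a line starts with five units against one in wild type, and infection raises the native contribution to forty, the comparison becomes forty-four against forty.

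Infection also alters protein synthesis and turnover, so 35S output itself could fall, hold or rise. Results on this differ between laboratories, so each construct needs checking. All three lines could lose their advantage together, and no planned control would show it.

I would go ahead only with one addition. Repeat the RT-qPCR and immunoblot on infiltrated leaves at about 6, 18 and 48 hours, comparing each line with infected wild type, alongside mocks. Log a negative only where the excess persists, and otherwise record the candidate as inconclusive.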